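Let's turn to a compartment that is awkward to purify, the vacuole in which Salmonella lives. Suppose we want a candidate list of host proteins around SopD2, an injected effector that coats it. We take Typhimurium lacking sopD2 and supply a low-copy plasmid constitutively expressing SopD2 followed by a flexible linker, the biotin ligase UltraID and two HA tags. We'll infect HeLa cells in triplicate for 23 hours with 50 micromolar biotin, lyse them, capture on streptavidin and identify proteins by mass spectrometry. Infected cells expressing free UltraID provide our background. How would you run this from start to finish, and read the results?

I first wonder what the tag does to delivery, since the secretion apparatus must unfold its cargo. UltraID comes from a thermophile's enzyme, which gives me pause, but it is small and leaves SopD2's N-terminal secretion and targeting signals free. I expect delivery, and would confirm HA and streptavidin staining on LAMP1-positive membranes outside the bacteria.

Constitutive ligase will also label proteins inside Salmonella. These would have to swamp the beads to spoil the list, which seems unlikely with gentle lysis and bacterial pelleting, and their peptides are distinguishable by sequence. Biotin itself should be well tolerated at 50 micromolar, but carryover competes for streptavidin, so thorough washing matters.

I would therefore go ahead, infecting both arms in parallel, with the control ligase in the HeLa cytosol. After invasion, I would apply gentamicin at about 100 μg/mL for an hour, then 10 μg/mL, with identical biotin exposure. At 23 hours, I would wash repeatedly in cold PBS, lyse in RIPA with protease inhibitors and nuclease, clarify, and capture equal protein amounts. Stringent washes, detergent removal and on-bead trypsin digestion would precede LC-MS/MS, searched against human and Salmonella sequences. I would rank host proteins by reproducible enrichment over free UltraID, expecting endogenous biotinylated carboxylases in both arms and late endosomal proteins, plausibly including Rab7, enriched with SopD2. I would read these as candidate neighbours accumulated over the infection on vacuoles and associated tubules, without assuming direct binding.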